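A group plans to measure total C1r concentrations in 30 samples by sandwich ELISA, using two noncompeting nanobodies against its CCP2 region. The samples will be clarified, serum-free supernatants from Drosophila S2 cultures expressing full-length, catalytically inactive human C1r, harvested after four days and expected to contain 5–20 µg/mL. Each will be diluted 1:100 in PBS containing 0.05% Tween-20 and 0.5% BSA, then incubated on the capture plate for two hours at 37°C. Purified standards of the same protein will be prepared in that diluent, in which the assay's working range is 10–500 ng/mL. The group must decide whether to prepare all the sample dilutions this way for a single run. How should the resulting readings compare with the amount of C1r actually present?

A 1:100 dilution turns 5–20 µg/mL into 50–200 ng/mL, comfortably inside our 10–500 ng/mL range. What we need to settle is whether C1r from a supernatant gives the same signal as an equal amount of purified standard.

In serum, C1r sits in a complex with C1s and C1q, and once activated it is trapped by C1 inhibitor, so epitope access could differ from that of a purified standard. Our serum-free insect cultures supply none of those partners. The protein is also catalytically inactive, so it cannot autoactivate or digest itself during four days of culture or two hours at 37°C.

C1r does dimerize, and its N-terminal domains bind calcium, which our diluent lacks. Could dilution change what we detect? The nanobodies bind separate sites on CCP2, so the sandwich needs neither a dimer nor the calcium-binding domains. Any effect of self-association should also be shared by the standards, which are the same protein at similar concentrations, in the same buffer and at the same temperature.

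Host proteases might clip some molecules, and a fragment retaining CCP2 would still count. That would matter for a measurement of intact protein, but we want total C1r, and having both epitopes on one small domain makes the assay fairly tolerant of clipping.

That leaves the spent medium, which is mildly acidic and contains host proteins and perhaps a copper inducer. At 1% in buffered BSA and Tween, it is unlikely to disturb capture, and those additives also limit losses to plastic. A high-dose hook is implausible at concentrations within the working range.

We should prepare all 30 dilutions as planned and run them together. I am quite confident that the readings, multiplied by 100, will match the C1r actually present to within ordinary ELISA error.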